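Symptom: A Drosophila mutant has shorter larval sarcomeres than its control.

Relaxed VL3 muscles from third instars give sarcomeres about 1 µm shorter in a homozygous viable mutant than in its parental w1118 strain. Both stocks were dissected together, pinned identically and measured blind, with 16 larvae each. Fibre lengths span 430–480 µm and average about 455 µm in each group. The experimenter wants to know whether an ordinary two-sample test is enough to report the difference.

Diagnosis: The ordinary test is appropriate. This kind of comparison can mislead when one genotype has smaller fibres, because sarcomeres lengthen with growth even during the third instar. Such cases call for restricting both groups to a common fibre-length range. That relationship has not been consistent across labs, and a scatter plot of the two lengths will show whether your stocks follow it.

Here, however, the same muscle has the same length range and mean in both groups. The expected bias is the slope multiplied by the difference in mean fibre length, which is about zero whatever the slope. The parental control also lacks Tubby, a marker that shortens sarcomeres.

Action: Keep all the fibres and calculate one mean for each larva. Run Welch's t-test on those values, and report the difference with its confidence interval and the fibre lengths. No further matching or dissection is needed. If the interval excludes zero, conclude that the mutant has shorter sarcomeres. Whether the protein sets their length directly is a separate question.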